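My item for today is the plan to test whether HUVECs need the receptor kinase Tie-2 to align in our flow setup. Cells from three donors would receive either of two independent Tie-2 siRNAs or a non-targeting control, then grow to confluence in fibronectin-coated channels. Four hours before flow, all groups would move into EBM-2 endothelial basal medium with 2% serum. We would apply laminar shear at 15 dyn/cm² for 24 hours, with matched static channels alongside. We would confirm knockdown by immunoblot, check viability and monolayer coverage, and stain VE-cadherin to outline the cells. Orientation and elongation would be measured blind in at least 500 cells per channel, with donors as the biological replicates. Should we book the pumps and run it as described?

The main thing to settle is whether anything other than Tie-2 loss could stop these cells aligning, or whether the setup could hide a real requirement.

I looked first at the medium, because the cells spend 28 hours without their usual growth supplements, and Tie-2 supports endothelial survival. Knockdown cells might thin out, and sparse monolayers can align poorly. However, you retain 2% serum, treat every group alike, and measure viability and coverage with matched static channels. If cell loss were behind the result, you would see it.

Could the basal medium instead leave Tie-2 without a ligand, making its removal irrelevant? As far as I know, the standard supplements contain no added angiopoietin, so the switch withdraws no dedicated supply. HUVECs also make angiopoietin-2, and shear itself can activate Tie-2. Since you are asking about the requirement in your own setup, adding ligand would change the question.

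The stimulus could be too weak to give a useful contrast, but 15 dyn/cm² for 24 hours ordinarily aligns confluent HUVECs on fibronectin, and your non-targeting channels will show whether it did. Knockdown could fade while the cells reach confluence, although siRNA suppression usually lasts several days and you already have the immunoblot. Residual protein would limit how strongly you could word a negative result, as with any knockdown. An off-target effect becomes unlikely if both independent siRNAs agree.

Finally, Tie-2 loss could alter junctions or resting shape and so distort the measurement. The static channels reveal baseline changes, VE-cadherin should still outline cells in an intact monolayer, and scoring orientation separately from elongation distinguishes rounder cells from misdirected ones. Three donors will not resolve a subtle contribution, but a requirement should produce a large effect within each donor, and you have correctly avoided counting the individual cells as replicates.

None of these concerns exposes a gap in the design, and I am fairly confident it will give an interpretable answer. Yes, book the pumps and run it as described.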